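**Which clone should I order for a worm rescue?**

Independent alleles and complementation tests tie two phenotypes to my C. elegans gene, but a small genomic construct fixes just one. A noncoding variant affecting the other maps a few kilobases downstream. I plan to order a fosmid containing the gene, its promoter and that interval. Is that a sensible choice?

**Best answer:** Order overlapping fosmids giving roughly 25–40 kb on each side, including upstream. Your results suggest distant regulation, and mapping reveals only DNA that differs between strains. Essential shared elements may lie well outside any single clone.

Co-inject them at about 10 ng/µL each with a fluorescent marker, so they can recombine in the array. Compare against each fosmid alone, your small construct and the marker alone, scoring the phenotypes separately. Those distances derive from one locus and may exceed your needs, so get rescue first and then trim both ends.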